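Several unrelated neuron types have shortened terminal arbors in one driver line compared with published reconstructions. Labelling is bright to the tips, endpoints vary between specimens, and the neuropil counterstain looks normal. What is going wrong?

My best bet is that the arbors really are short, because of something in that line or what it expresses. Bright tips and normal neuropil argue against fading or gross damage, and unrelated types suggest a shared cause. More specimens from this line would only repeat the effect. Assuming these are flies, I would consider the following, in order.

- High driver or reporter expression may be impairing growth or causing retraction, though this mechanism is uncertain. Try one copy of each, a weaker reporter and rearing at 18 to 22°C. Beading or worsening with age would support toxicity.
- The insertion or a background mutation may be responsible, especially in homozygotes. Test heterozygotes, outcross for five or six generations, or use another insertion site.
- The comparison may be unequal, since electron microscopy captures twigs that light microscopy misses. Compare major branches after registration, matching age and sex, and use a membrane reporter.

The most informative test is to label one affected type with an independent driver, such as LexA, in siblings with and without your suspect driver, omitting its usual reporter. Identify the cells by soma, tract and other arbors, and measure about ten animals per group blind. Shortening only in carriers implicates the driver or its insertion, whereas normal arbors in both point to reporter load or homozygosity. If both are short, suspect shared background or the reference, and check an unrelated stock.

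Until this is settled, use another line for reference morphology, sharing neither hemidriver if yours is a split-GAL4. Report any extent known only from your line as a possible underestimate, and model both partial and full coverage.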